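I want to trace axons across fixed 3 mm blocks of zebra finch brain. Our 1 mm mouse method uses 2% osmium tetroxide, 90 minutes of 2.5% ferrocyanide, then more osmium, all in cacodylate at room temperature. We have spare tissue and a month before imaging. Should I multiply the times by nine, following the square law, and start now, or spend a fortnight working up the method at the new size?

Your calculation applies one penetration rule to baths that do different jobs. Estimating when a solution reaches the centre says nothing about what it does to the outside meanwhile. If it undoes earlier staining, a block can be overtreated and undertreated in different places.

For you that means 13.5 hours of ferrocyanide, which might work, but might leave a faded rim or a poorly contrasted core. Either would interrupt your traces, and I cannot predict which, if either, applies to finch.

Take the fortnight. Ferrocyanide can leach osmium from the surface inward, and very prolonged treatment at room temperature can destroy the tissue. Damage is reported past roughly 12 hours, but that is no universal limit, since 2 mm brain blocks can stain well after 17–22 hours and further osmium.

Use the square law for the first osmium bath, and confirm that it reaches the centre. Then test ferrocyanide at 1.5, 6, 12, 18 and 24 hours, with the same second osmium for all. Compare edge and core under the electron microscope, and pick the shortest bath that lets you follow membranes in both.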